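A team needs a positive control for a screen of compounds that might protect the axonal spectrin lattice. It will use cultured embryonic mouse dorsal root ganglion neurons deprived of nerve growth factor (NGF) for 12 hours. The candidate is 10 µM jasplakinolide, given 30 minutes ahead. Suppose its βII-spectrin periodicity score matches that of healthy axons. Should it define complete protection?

**1. What does that score miss?**
Here the drug preserves periodicity but leaves occasional tubulin-positive stretches without spectrin staining. Deprivation alone lowers periodicity while sparing coverage.

**2. How should the candidate be assessed?**
Choose distal axons by tubulin alone, keeping those with gaps. Calculate coverage as spectrin-positive length over tubulin length, and measure periodicity separately by STORM. Compare both with matched vehicle, with and without NGF.

**3. What role should it have?**
Use it as the positive control for periodicity, and take healthy vehicle cultures as the standard for coverage.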